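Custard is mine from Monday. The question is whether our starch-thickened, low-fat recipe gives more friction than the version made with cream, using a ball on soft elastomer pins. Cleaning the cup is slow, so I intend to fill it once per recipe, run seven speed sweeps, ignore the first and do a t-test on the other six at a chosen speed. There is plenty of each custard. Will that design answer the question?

Seven curves from one filling come from a sample and surfaces that have been rubbed for longer each time. They form a history, so my supposed six replicates are really one loading, and the t-test would be invalid.

Ignoring the first curve could be the costlier mistake. Some thickened mayonnaises lose friction with every pass in a soft contact, the reduced-fat ones proportionally more, until little of the original contrast may remain. Whether that reflects breakdown or a deposited layer is open. For custard it is only a risk, but I could end up declaring a match after throwing away the curve that showed otherwise.

I'd do better to spend the time on refills. As a starting design, I'll take three batches per recipe, four fillings per batch and three sweeps per filling, washing and drying in between. Speed by speed, I'll average firsts with firsts, seconds with seconds and thirds with thirds, and compare the recipes at each stage. Plotting in filling order will show whether any decline belongs only to new pins or restarts with fresh custard.

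I'm abandoning the single filling, and no sweep gets dropped or merged until I've seen those plots.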